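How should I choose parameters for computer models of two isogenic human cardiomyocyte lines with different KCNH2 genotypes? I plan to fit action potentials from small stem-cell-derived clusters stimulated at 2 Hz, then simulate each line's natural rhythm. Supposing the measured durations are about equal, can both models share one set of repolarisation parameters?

Clusters with matching paced durations can still differ when beating freely. This occurs in immature KCNH2 N996I clusters of one background, depending on which allele carries K897T, so check your genotypes before sharing parameters. At 2 Hz you can also lose slowly repolarising clusters, biasing the fit.

First record spontaneous beats without holding current. Measure duration, cycle length, upstroke velocity and the voltage just before the upstroke, and compare lines at similar cycle lengths. Next pace near 1 Hz, reporting the fraction captured. Keep the parameters separate unless one set fits both lines in both conditions.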